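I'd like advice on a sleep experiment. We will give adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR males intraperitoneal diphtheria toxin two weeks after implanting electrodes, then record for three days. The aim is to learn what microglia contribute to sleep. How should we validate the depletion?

Start from the fact that a selection rule developed for one tissue will operate in all of them. Untested populations may satisfy it and be mistaken for the target. Similarly, streptococcal sugar probes meant for capsule-specific B cells also catch other B cells, probably through unrelated receptors.

Here, a supposedly microglial sleep effect would come from mice with altered lungs. Interstitial macrophages there express both genes, and succumb to approximately tenfold less toxin than is known to reduce microglia.

Let whole-body expression data set your tissue list. Pilot 0, 50, 150 and 500 ng, plus toxin-treated receptor-negative littermates, counting microglia and lung interstitial macrophages on days 1, 3 and 7. Unless some dose hits only microglia, also record sleep in a low-dose group with verified lung depletion and intact microglia.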